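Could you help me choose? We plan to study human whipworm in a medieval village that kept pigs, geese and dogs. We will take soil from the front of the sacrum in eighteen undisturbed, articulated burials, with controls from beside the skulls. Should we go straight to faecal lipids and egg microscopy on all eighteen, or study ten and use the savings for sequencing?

Do all eighteen, provided that the source is secure, so let us examine that. Faecal chemistry in a village with dogs raises a question of ownership, because whenever two sources can carry one marker, the expected source gets credit for both. Loose coprolites with convincing human lipids can hold abundant dog DNA, possibly because dogs shared meals or ate excrement. They need a host DNA check, whatever their appearance, before their parasites are called human.

But that ambiguity depends on the producer being unknown. Your soil comes from where a person's bowel decayed, inside an undisturbed skeleton, so anatomy identifies the host independently of the lipids. Run the lipids and microscopy, compare each pelvic sample with its skull control as planned, and attribute whipworm eggs concentrated in the pelvis to the person buried there.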